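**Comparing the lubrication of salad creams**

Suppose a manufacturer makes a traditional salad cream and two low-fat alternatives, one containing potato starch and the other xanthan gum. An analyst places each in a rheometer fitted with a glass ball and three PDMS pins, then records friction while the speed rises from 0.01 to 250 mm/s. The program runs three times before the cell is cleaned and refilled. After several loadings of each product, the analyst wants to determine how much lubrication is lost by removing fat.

Keep the first sweep, and average each sweep only with those of the same number from other fresh loadings. Warmth and shear transform an emulsion during measurement, so the three curves follow it from nearly intact to thoroughly worked.

Products make this transition at different rates. A full-fat emulsion may lubricate well immediately, whereas a thickened one can start with higher friction and close most of the gap by the second sweep. The probable, though unproven, reason is that its structure must break before an oil film forms. Discarding the first sweep as running-in thus flatters low-fat products, and a grand average understates the difference.

Begin by standardizing the treatment, for example at 37 °C and 1 N, with a five-minute rest before each logarithmic sweep. Prepare independent batches when the conclusion concerns a recipe.

Next, calculate mean μ_k(v) = Σ_j μ_jk(v)/N, where μ_jk(v) is the friction coefficient of loading j in sweep k at speed v, and N is the number of loadings. Obtain the standard deviation from the same values.

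Plot all products against log speed, giving each sweep its own panel. Locate the low-speed boundary peak, where recipes may differ most, the minimum, where they may converge, and the fast region, where viscosity dominates. Then calculate (μ₁ − μ₃)/μ₁ at the peak for every loading and compare this loss between products.

Check the surfaces by using one pin set per batch, cleaned between loadings. If each refill restores high initial friction, permanent wear is not the cause. Product-dependent losses also point to the sample, although running-in may contribute. Omit sweep 1 only when it reflects conditioning alone, as a drop confined to new pins suggests. Pool sweeps only when they agree within replicate scatter for every product.

Finally, correlate any sensory scores with friction separately for each sweep and speed. Confirm promising relationships on new products, since no sweep is an established stand-in for the mouth.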